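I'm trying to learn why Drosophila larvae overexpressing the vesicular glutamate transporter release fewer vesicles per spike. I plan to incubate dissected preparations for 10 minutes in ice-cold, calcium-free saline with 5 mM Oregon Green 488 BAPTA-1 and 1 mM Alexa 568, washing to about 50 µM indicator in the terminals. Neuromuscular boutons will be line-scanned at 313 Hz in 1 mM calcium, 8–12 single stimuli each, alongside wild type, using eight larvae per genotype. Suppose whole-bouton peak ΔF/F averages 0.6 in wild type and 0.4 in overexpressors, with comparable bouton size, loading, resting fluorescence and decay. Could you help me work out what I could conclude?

Let's start with what the dye sees. It reports free calcium averaged over the bouton, after the brief peaks around open channels have dispersed. That rise depends on calcium entry divided by volume and buffering capacity. Our ratio is 0.4 over 0.6, so the signal is a third smaller. If entry were unchanged and release were reduced purely downstream, we would expect matching transients.

Could something else shrink it? Larger boutons, more buffer or a higher resting signal could, but we would need something like a 50% increase. Comparable size, loading and resting fluorescence argue against that, and extra buffering should also slow the decay. Sampling every 3.2 milliseconds misses little of a transient lasting tens of milliseconds or more, and does so equally in both groups.

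We should also ask whether one spike saturates this high-affinity indicator. From typical resting calcium, its ceiling is roughly a ΔF/F of 2 or more, depending on conditions, so 0.6 leaves headroom. Some curvature is likely, but it compresses the larger wild-type response more. With matched baselines, it would make us modestly underestimate the difference, and it could not create one from equal calcium rises. A short train driving fluorescence well above the single-spike peak would confirm the headroom.

So we can conclude that overexpressors have a spike-evoked calcium transient roughly a third smaller, most plausibly because less calcium enters. Since release depends steeply on calcium, that could readily account for fewer vesicles per spike, although it does not prove that nothing else contributes. We cannot yet say whether there are fewer channels, altered channel gating or a narrower spike. Measuring channel abundance at active zones and the presynaptic spike waveform would be our next steps.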